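A leaf injected with an acid-loving pectate lyase, an enzyme that attacks plant cell walls, can soften within hours. Supplied in neutral saline, the same enzyme barely yellows it, while relatives prefer alkali. Any ranking made in one buffer partly records whom that buffer happens to suit.

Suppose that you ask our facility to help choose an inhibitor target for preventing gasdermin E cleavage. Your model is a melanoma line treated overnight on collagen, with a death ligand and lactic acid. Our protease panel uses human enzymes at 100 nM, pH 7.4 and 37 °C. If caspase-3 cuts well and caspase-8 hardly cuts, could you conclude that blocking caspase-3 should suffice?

Our panel also gives different enzymes a single buffer. Caspase-8 could be handicapped like the lyase in saline, leaving you with a route unblocked. The difference is that you need its performance at your cells' pH, wherever its optimum lies.

Though the evidence is limited and unexplained, caspase-8 cuts gasdermin E much better at pH 6.5 and seems able to bypass caspase-3 when cells acidify. Request the panel at pH 7.4, 7.0 and 6.5, with enzyme-free lanes, and measure intracellular pH during treatment. Both enzymes cut at Asp270, so fragment size cannot separate them. Deplete each separately before choosing your target.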